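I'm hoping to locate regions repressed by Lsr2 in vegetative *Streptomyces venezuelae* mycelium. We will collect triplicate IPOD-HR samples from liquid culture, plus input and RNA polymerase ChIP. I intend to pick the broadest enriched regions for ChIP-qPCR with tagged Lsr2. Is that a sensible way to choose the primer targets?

Search for broad depletion too. Selecting only enrichment overlooks some quiet, AT-rich regions overlapping H-NS sites in a strain of *Vibrio cholerae*, because they score negative. That makes your organism worth checking, even if some familiar Lsr2 targets score positive.

Call the two signs separately. Plot each replicate before polymerase subtraction, and keep negative domains that recur, have good input depth and show little polymerase. These are silencing candidates, and your ChIP will test whether Lsr2 is there. Order primers for both the enriched domains and the retained depleted ones.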